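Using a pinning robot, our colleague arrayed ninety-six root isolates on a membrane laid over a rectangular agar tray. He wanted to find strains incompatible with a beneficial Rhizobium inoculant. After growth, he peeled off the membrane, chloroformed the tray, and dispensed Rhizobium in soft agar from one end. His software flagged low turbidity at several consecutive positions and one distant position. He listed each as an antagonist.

The list assumes that every inhibitor stayed at its pinning coordinate. However, a peptide that crosses the membrane but penetrates agar poorly could be picked up by the advancing overlay. One strain might then clear a run of neighboring positions and a separate patch far down the tray. The inhibition would be real while most of the names were wrong.

He should open the uncropped image, superimpose the pinning map, and mark where the agar entered. He should then trace streaks toward possible origins, including through the spaces the software ignored. Positions within a streak remain unresolved, and the distant patch remains unassigned.

The deciding step is to retest with one strain per plate, alongside a sterile membrane control. If the image leaves the source unclear, that means every strain on the tray. Only strains that repeatedly inhibit alone belong on the list, whatever shape their clearing takes.

Overlay transport has little direct evidence and is unverified for these organisms. Dispensing replicates from the other end will show whether streaks follow the flow, and similar gaps in controls would implicate the overlay itself.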